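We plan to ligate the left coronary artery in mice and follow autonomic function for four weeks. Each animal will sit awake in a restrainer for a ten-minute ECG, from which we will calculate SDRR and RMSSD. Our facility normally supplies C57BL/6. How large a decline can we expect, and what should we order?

Start with what the ECG measures. Autonomic input varies the time between beats. SDRR is the standard deviation of these RR intervals, and RMSSD = √mean[(RRᵢ₊₁ − RRᵢ)²].

If infarction lowers variability from a baseline B to a residual level F, the fractional fall is 1 − F/B. Restrained C57BL/6 mice already sit near F, probably because sympathetic drive predominates, so even a large infarct may change almost nothing. C57BL/6 × 129/Sv F1 hybrids end at a similar F but start three to four times higher. Setting B to 3F or 4F gives a fall of two thirds to three quarters, consistent with an expected 60–80%. **The baseline under your recording conditions therefore sets the detectable effect**, and the design follows.

1. Choose F1 hybrids such as B6129SF1/J, of both sexes, aged three to six months. Pure 129 mice also start high but are prone to ventricular rupture.
2. Measure B before surgery. After your intended acclimatisation, record ten-minute ECGs beside a few C57BL/6 mice and confirm a severalfold gap.
3. Establish that the gap is autonomic. It should vanish ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). A drop in RMSSD alone is insufficient, because that happens in both backgrounds.
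4. Size the groups from the pilot's spread. Expect to lose about half of infarcted hybrids, so order 2.5 males or two females per survivor needed.
5. Estimate the fall against shams on days 3, 7, 14 and 28. Surgery and buprenorphine confound day 1.
6. Do not infer stable autonomic tone from stable heart rate, since intrinsic slowing may offset sympathetic acceleration.

The infarction evidence behind this argument comes from one laboratory and lacks sham controls, and results elsewhere are mixed. Power for a smaller fall, and check that it appears in your first cohort.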